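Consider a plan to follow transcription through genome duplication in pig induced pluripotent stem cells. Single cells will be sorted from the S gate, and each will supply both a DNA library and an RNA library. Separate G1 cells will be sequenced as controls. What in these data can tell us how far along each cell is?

The usual choice, Seurat's default labels, can misplace replicating cells. DNA-verified S-phase CBMS1 mouse stem cells, scored alone, are mostly called G1. Pig cells may differ, so look for G1 calls among cells whose DNA is clearly mid-S.

Copying a region doubles its copy number. Comparison with G1 controls therefore identifies replicated bins, leaving out X and abnormal chromosomes. Replicated bins divided by all analyzed bins then measures progress. One workable route to ordering markers is fitting each gene's log expression against that fraction with a generalized additive model. Take the replicated fraction as your axis.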